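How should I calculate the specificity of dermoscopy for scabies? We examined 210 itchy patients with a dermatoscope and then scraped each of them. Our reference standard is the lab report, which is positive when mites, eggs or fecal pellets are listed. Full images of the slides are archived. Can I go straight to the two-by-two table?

Repair the reference first. Scrapings frequently contain only severed mite parts or hatched shells. If your lab passed over these, correct dermoscopy calls will appear as false positives.

Have all the images reread blind to dermoscopy, with separate fields for mite fragments (legs, mouthpart pieces or body pieces) and eggshell fragments (split shells, halves, or slivers and scraps confirmed by another reader). Specificity is the number negative by both methods divided by all microscopy negatives. Present it with fragments counted and ignored, remembering that scraping can still miss an infestation altogether.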